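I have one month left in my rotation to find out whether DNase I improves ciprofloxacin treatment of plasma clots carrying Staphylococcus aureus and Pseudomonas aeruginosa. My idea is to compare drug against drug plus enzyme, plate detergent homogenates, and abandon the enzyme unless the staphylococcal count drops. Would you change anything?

Yes, change that stopping rule. DNase I pushes S. aureus counts up in this model, even during antibiotic treatment, probably by splitting clumps that would each have formed one colony.

Include enzyme-only and untreated groups, and count whole clots plus washed, released cells. Give portions of a washed, enzyme-free homogenate DNase I or buffer, too briefly for growth, then view and plate them. If both show few clumps and similar counts, accept the increase as probably real. Otherwise, try further dispersal in every group, verify that it doesn't kill cells, and decide using equally dispersed suspensions.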